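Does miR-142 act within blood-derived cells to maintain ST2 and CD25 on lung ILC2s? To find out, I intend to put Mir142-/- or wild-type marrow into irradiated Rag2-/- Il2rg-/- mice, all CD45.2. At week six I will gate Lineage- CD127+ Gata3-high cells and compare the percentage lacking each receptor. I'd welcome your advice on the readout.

Host cells could mimic your phenotype. Some untransplanted Rag2-/- Il2rg-/- lungs already contain a few Gata3-high cells lacking both receptors. Experience varies among labs, so stain about three irradiated, ungrafted hosts beside a wild-type lung, collecting as many events as for chimeras.

Requiring ST2 and CD25 is a reasonable way to count mature donor ILC2s, but would remove the very cells you are studying, as some Mir142-/- ILC2s lack ST2. Cross a heritable fluorescent label into both donor lines, and score receptor loss only among labelled cells.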